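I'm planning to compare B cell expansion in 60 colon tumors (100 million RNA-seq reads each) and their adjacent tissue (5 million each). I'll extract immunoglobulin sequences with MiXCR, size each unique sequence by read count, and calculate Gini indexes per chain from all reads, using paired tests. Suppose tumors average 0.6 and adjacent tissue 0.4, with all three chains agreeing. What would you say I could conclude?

A higher Gini means reads are spread more unevenly across sequences, which is what clonal expansion would produce. But your tumors have twenty times as many reads, so I'd first ask what the same repertoire would look like at those two depths.

Only a small fraction of bulk RNA-seq reads span an immunoglobulin CDR3. In a shallow library, many detected sequences appear once or twice, and the rare ones are missed altogether. The counts look fairly even, so the Gini is low. Sequence deeper and the abundant sequences climb to tens or hundreds of reads while new singletons keep appearing, so the Gini rises with no change in the biology. That pushes in exactly the direction you'd be reporting, and a twentyfold gap could plausibly produce 0.6 against 0.4 by itself.

Does pairing help? It removes differences between patients, but the tumor is the deeper sample in every pair, so sixty pairs just make the bias more significant. Agreement among the three chains doesn't help either, because they come from the same libraries. Converting counts to proportions would leave the Gini unchanged.

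What matters is the number of usable immunoglobulin reads, and normal colon is rich in plasma cells, so that gap may differ from twentyfold. I wouldn't count on it closing, though. I'd downsample each pair to the same number of CDR3-containing reads per chain, repeat that many times, and run the paired tests on the averaged indexes, excluding or resequencing pairs with too few reads. A gap that survived would support a more uneven expressed repertoire in tumors.

From 0.6 versus 0.4 as calculated, you couldn't conclude that B cells are more expanded in the tumors. Sequencing depth could account for some or all of the difference.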